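Dear colleague,

An inherited protocol rewards whatever happens to work well under its conditions. A plant enzyme that cuts chitin can appear inert on related bacterial molecules, yet cleave them after altered extraction and assay at neutral pH. Acidity or instability may explain it. Success with the familiar substrate doesn't show that the conditions suit the unfamiliar one.

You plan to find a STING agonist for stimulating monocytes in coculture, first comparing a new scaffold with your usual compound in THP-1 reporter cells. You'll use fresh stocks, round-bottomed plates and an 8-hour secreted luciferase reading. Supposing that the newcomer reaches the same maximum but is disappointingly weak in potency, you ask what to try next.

Your usual compound, like the chitin, vouches only for itself. The inherited condition here is the incubation period. Should the newcomer act more slowly, you would catch it partway and might abandon it needlessly.

The potency gap between agonists can change many times over with readout time, so vary that first. Repeat both full curves at 8 and 24 hours, extending the dilutions a hundredfold downwards. Then compare STING phosphorylation over the first few hours, giving each compound its own 8-hour EC80. A slower newcomer should peak later, though that won't tell you why. If the ratio moves, add times, including your coculture's duration, and record each ratio with its hour.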